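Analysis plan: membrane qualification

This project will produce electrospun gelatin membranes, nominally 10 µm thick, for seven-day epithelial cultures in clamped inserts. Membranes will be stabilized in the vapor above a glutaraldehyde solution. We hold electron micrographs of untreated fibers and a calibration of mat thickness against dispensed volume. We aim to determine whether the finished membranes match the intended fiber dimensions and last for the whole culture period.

Spin each membrane onto about 175 µm of polyvinylpyrrolidone (PVP) fibers, and crosslink the intact stack over 25% glutaraldehyde for 90 minutes at room temperature, in a closed chamber inside a fume hood. Simply framing the gelatin would leave it open to humidity that can fuse fibers, while dilute glutaraldehyde would not give seven days of stability. The PVP apparently takes up that moisture and spares the gelatin. Stacks will be clamped dry, immersed to remove PVP, quenched for four hours in 2 M glycine, washed twice in buffered saline, and followed in medium for a week.

The primary outcome will be the change in gelatin fiber diameter, from about 100 fibers before and 100 after crosslinking. Both faces will be imaged before immersion. A batch passes if its upper fibers are distinct and unthickened and it survives the week. A continuous lower film is expected and will not count as failure.

Because the benefit is unquantified, the first run will include unbacked gelatin, matched for mat area and chamber volume.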